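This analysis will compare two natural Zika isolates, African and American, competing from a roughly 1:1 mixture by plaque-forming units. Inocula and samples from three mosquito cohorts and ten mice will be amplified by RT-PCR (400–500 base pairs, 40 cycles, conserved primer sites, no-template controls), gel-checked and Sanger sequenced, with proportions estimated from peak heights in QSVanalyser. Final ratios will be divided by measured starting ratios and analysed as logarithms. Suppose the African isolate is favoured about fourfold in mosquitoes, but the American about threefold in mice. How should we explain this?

I'll start with the size of the signal. From an even mixture, the African share would reach about 80% in mosquitoes and fall to about 25% in mice, a twelvefold difference in ratio. Could uneven Sanger peaks produce that? Peak height depends on the base and its context, but a constant multiplicative bias cancels on division by the inoculum ratio. Minor peaks become unreliable at roughly 5–10%, comfortably below these averages. An error of five percentage points would put the mosquito ratio between about 3 and 6, nowhere near reversal. Individual mosquitoes may approach fixation through bottlenecks, which makes their exact ratios less trustworthy than their direction.

Forty cycles will probably exhaust the PCR, so I also consider unequal amplification. Both templates share primer sites and are nearly the same length, so they should plateau together. Even a 2% efficiency difference, acting over ten more exponential cycles in one sample than another, gives only about 1.2-fold distortion. That is small beside threefold or fourfold.

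The remaining issue is that the inoculum is balanced by plaques but measured as RNA, including noninfectious genomes. If the stocks differ twofold in genomes per infectious unit, both normalised estimates could shift about twofold in the same direction. Erasing either advantage would take a threefold to fourfold mismatch, which should show as a clearly lopsided inoculum trace. With the same stocks, the twelvefold contrast between hosts survives regardless.

Provided the starting traces are roughly balanced, I would explain this as a real host-dependent difference in competitive fitness: the African isolate does better in these mosquitoes, and the American isolate does better in these mice. That is consistent with a trade-off between vector and vertebrate, although two isolates differing at many sites cannot show that the same mutations cause both effects, or represent their entire lineages.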